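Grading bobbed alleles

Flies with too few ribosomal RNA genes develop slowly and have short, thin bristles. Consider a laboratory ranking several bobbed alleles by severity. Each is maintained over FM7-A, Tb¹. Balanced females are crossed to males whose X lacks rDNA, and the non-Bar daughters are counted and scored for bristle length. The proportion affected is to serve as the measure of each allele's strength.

This design assumes that a fly without Bar has inherited nothing from the balancer. FM7-A, however, is a two-part X;4 translocation. Bar and Tubby mark only the large part, Ts(1). The rDNA and essential X tip travel separately on an unmarked fourth chromosome, Ts(4). A non-Bar daughter may therefore receive extra rDNA, making a severe allele look mild.

Outcrossing alone is unreliable, since flies with normal X chromosomes tolerate one or two copies of Ts(4). Nor can the stock be cleaned by fixing a marked fourth while retaining FM7-A, because balancer males die without Ts(4). The same dependence distorts Mendelian ratios for X and fourth-chromosome markers.

Transfer each allele to a different balancer, such as FM7c. Next, make a recessive fourth-chromosome marker homozygous, choosing one that leaves bristles alone. Flies showing it lack Ts(4). Repeat the scoring with these stocks and a tester likewise free of Ts(4).

The translocation is established for the publicly distributed FM7-A strain, although its exact breakpoints remain uncertain. Other FM7 balancers are not implicated.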